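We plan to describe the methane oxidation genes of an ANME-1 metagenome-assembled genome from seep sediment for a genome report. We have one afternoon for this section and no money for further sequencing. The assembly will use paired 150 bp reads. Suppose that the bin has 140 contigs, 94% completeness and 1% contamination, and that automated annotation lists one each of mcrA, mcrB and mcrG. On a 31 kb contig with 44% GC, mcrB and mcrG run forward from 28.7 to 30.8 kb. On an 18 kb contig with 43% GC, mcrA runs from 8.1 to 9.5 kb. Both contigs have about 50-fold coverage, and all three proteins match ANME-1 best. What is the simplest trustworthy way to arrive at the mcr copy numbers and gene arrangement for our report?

The easy reading is one copy of each gene, with mcrA separate from mcrBG. Matching coverage, GC and best hits make a foreign contig unlikely. But 94% completeness and 1% contamination describe marker genes across the bin, and could look just as good with this locus misassembled.

Could we simply have one operon broken between contigs? We would expect mcrA just after mcrG, where only 31 − 30.8 = 0.2 kb remains. Yet our mcrA has 8.1 kb on one side and 18 − 9.5 = 8.5 kb on the other, so joining the ends cannot restore the operon.

Is it really separate, then? Perhaps, but the first contig stops just where we need to see. Two nearly identical mcrA copies, one in the operon and one elsewhere, could collapse with 150 bp reads, leaving both that break and a single annotation. Average contig coverage would barely change. A false join around a single mcrA is also possible, especially as 9.5 − 8.1 = 1.4 kb is short against the usual 1.7 kb or so.

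Our existing reads can distinguish these. Two copies should give roughly 2 × 50 = 100-fold depth over mcrA, with pairs linking it both to mcrG and to its assembled neighbours. One misplaced copy should give about 50-fold, with links to mcrG and poorly supported flanks. A true split should give 50-fold, sound flanks and something else following mcrG.

So let's spend the afternoon mapping the reads back to the assembly, inspecting depth across mcrA and read pairs at its boundaries and beyond mcrG. We tentatively expect an mcrBGA operon plus a second, possibly partial, mcrA. We report that only if depth and links agree, and otherwise write that each gene occurs at least once, with arrangement unresolved.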